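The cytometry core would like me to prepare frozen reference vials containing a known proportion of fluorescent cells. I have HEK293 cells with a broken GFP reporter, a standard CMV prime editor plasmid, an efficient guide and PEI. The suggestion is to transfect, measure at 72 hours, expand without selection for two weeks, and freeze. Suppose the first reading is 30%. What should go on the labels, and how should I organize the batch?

Labels saying 30% would promise more green cells than the vials contain. In this system the edited fraction falls considerably after 72 hours, and especially far with PEI. Daughter cells keep the edit, but only cells that took up the editor can be edited, and any setback lets the rest outgrow them. Delivery toxicity is the probable setback, though a temporary effect of editor expression or nicking could contribute.

First, then, I need a measurement on freezing day. That matters more than anything else here.

Second, I'll transfect with FuGENE 6. Lipofectamine LTX or TransIT-LT1 would also serve. They all give more edited HEK293 cells and a smaller decline than PEI, although I should still budget for some.

Third, I'll carry replicate cultures and read each at 72 hours and at freezing. A decrease beyond their scatter shows that the early number exaggerates the yield.

Fourth, if the core suspects that green cells are permanently slower, the decline alone won't answer them. I would sort corrected cells, let them recover, mix them 1:1 with unedited cells and track their share for twelve days. Recovered reporter-corrected cells keep pace, so I expect a steady mixture.

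Fifth, if they need a richer pool, I can integrate editor and guide on a piggyBac transposon, with puromycin resistance joined to the editor through P2A. Weeks of continuous selection bring an efficient reporter guide to roughly 50–70%, whereas a poor one stays under 10%. I'd use CAG to drive the editor, because in 293T cells it greatly improves on integrated CMV. That benefit isn't established with editor and guide in one vector, so low editing would send me to check editor expression before touching the guide. Transposon removal can fail, so I'd verify any removal by quantitative PCR.

For this batch, I'm going with FuGENE 6 and printing the labels on freezing day.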